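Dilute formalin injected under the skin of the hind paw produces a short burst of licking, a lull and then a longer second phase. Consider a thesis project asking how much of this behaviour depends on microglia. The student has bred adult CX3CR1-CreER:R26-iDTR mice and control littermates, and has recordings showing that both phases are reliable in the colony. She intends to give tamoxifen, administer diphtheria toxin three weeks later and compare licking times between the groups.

A result collected a day after the toxin would credit microglia with an effect that may belong partly to other cells. The three-week interval protects circulating monocytes and paw skin macrophages, but the macrophages residing in dorsal root ganglia (DRG) are still destroyed. They too can promote pain, and the size of the resulting bias is unknown.

The solution lies in their different recovery rates. DRG macrophages are still depleted two days after the final dose but reach control numbers on the third, while spinal microglia are largely absent from the second day to the fourth. **Formalin should therefore be given, and behaviour recorded, three days after the final dose.**

Prepare the animals with four intraperitoneal injections of tamoxifen (150 mg/kg) at 48-hour intervals. After at least three weeks, give two injections of toxin (50 µg/kg) separated by 48 hours.

Because the evidence for this schedule is narrow, begin with a pilot, particularly if the dosing differs. Take about six mice before toxin and six on each of days 2, 3 and 4. Measure the density of Iba1-positive cells in dorsal horn and lumbar DRG, and of F4/80-positive cells in paw skin. Express each as a fraction of control, and select the first day on which DRG and skin are close to one while the cord remains low.

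In the main cohort, confirm before formalin that rotarod scores and mechanical and thermal thresholds resemble those of toxin-treated controls. Afterwards, repeat all three stains on these same animals. A diminished second phase following a normal first is no proof of specificity, since clodronate depletion of macrophages can yield that profile. Any intraperitoneal clodronate control needs its own DRG staining, as the treatment can miss those cells.

Even a selective result cannot be localised to the cord, because brain microglia are also ablated. Restored macrophage numbers do not guarantee restored function, and pain models spanning several days require an additional approach.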